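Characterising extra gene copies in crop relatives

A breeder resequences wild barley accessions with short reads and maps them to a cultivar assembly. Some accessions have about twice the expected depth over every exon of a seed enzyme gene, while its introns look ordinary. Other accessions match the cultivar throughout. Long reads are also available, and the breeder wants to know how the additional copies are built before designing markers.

Depth counts only reads that align. Introns can therefore show no excess either because the copies lack them, as retrocopies do, or because they have diverged beyond the reach of short-read alignment.

Scale each sample by its genome-wide mean depth and calculate the carrier-to-noncarrier ratio R for exons and introns separately. At a single-copy diploid locus, the exon value gives about 2R − 2 extra copies.

Structure requires two separate long-read alignments. First use a genomic aligner. Excess depth throughout the gene, with variants concentrated in introns, identifies complete duplicates. Then give the candidate reads, including clipped and unmapped ones, to a splice-aware aligner such as GMAP. Direct exon-to-exon joins support retrocopies, which ordinary genomic settings can overlook entirely.

Accept a structure when it accounts for all alignments and appears in other carriers. Until then, describe the exons as amplified and leave both explanations open. The evidence for these errors comes from one group of fishes, so only inspection of the reads will show whether they affect a given barley gene.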